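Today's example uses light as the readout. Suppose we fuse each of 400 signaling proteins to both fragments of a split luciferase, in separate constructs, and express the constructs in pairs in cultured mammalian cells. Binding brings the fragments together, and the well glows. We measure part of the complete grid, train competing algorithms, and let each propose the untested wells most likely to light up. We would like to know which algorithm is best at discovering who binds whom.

Picture the diagonal of that grid, where both fragments carry the same protein. There are 400 such pairs and 79,800 pairs of different proteins. Because many proteins assemble with copies of themselves, the diagonal is usually much richer in true interactions. An algorithm that bets there collects bright wells, and they glow again when you repeat the experiment. Yet you have learned of no new partner. Using a luminometer in place of yeast growth leaves that advantage intact.

So ask how many of each algorithm's proposals, and how many of its successes, lie on the diagonal. Then hold two competitions. For partners, remove the diagonal and training pairs, rerank, and test equally long lists with positive and random references. Divide positives by positives plus negatives, keeping failed wells apart. For self-association, compare each algorithm with random self-pairs and with those ranked by their number of training interactions.

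The size of the advantage depends on your library and assay, so measure both positive rates yourself. Only the first competition can establish better partner discovery.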